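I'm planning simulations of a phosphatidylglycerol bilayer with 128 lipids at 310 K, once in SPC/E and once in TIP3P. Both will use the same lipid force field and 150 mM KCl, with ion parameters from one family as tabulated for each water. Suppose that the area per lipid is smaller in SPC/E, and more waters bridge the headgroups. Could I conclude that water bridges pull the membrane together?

Your two conditions sound identical apart from the solvent, but another component is redefined when the solvent changes. Matching its quantity doesn't match its behaviour, and whatever it does gets booked to the variable you meant to test.

Here that component is potassium, beside a negatively charged surface. If one version binds more, it could reduce headgroup repulsion and tighten the packing. Closer headgroups might then be easier for water to bridge, so you could be presenting a consequence as the cause.

There is a precedent in A-form RNA. Its greater inclination in SPC/E is mainly due to the accompanying ion parameters, which place more K⁺ at the phosphates and in the major groove. Whether a bilayer responds similarly needs testing, so your conclusion would be premature.

Build two more systems in which each water gets the other's ion parameters, keeping lipid, water and ion numbers fixed. Run replicates of all four. Count potassium in contact with the lipids, choosing the cutoff from the first minimum in your own distance distribution. If extra binding and smaller area move with the SPC/E ion set, the ions are implicated. A gap that persists between waters at a fixed ion set is a water-model effect, although it still wouldn't prove that bridges produce it.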